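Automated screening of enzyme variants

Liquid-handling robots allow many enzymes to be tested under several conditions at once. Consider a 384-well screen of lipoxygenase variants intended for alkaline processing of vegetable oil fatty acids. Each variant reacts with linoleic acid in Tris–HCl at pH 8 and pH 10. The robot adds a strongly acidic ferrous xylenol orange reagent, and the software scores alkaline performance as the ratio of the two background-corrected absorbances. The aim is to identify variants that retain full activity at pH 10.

A hasty reading would call a ratio of one full retention, although that variant may have lost half its activity. Even with abundant acid in the reagent, sample buffer and pH affect color formation, and Tris at pH 10 can roughly double the signal relative to pH 8.

The robot must therefore dispense standards and blanks in every buffer at every pH. The correct score is (net absorbance at pH 10 / slope at pH 10) divided by (net absorbance at pH 8 / slope at pH 8). The twofold figure is not widely verified, so use locally measured slopes.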